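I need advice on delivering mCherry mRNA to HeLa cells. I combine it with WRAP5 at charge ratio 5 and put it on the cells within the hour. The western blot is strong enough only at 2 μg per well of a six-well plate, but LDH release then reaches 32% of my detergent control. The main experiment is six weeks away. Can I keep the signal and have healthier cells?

The standard response is to keep mixing on the day and cut the peptide, which assumes that composition alone sets toxicity. Particle age matters too. WRAP5 complexes refrigerated for one to three months can cause very little leakage while still expressing well, so make your batch this week.

For ten wells, take 20 μg of mRNA and 60 nmol of WRAP5. Bring them to equal volumes in 5% glucose, add the RNA to the peptide, wait 30 minutes and sonicate for five. Now store the finished mixture at 4 °C for at least 30 days. Save some unmixed peptide and frozen RNA.

In week five, confirm by light scattering that the particles measure 50–90 nm, and make a fresh control from your reserves. Apply both on one plate for four serum-free hours, then add serum to 10%. At 24 hours, measure LDH and run the lysates on a single blot. This check matters because the size of the benefit is uncertain. Adopt the stored batch if release drops, preferably well below 20%, and the band remains strong enough.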